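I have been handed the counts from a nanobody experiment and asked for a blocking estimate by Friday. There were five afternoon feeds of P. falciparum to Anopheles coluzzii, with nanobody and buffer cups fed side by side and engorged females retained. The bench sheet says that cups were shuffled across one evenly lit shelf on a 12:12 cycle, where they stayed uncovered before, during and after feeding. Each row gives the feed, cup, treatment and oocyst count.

My usual approach is to compare treated and control mosquitoes that fed together, and its flaw is that feeding together does not guarantee equal light. If one group is dark from a few hours before the meal until morning, I should expect more infection in it, even with similar meals. Dark controls could then make a useless nanobody look effective.

Here, though, the cups were shuffled on one evenly lit shelf and none was covered. Both groups had the same light throughout. Infection may be lower overall than it would have been in darkness, but neither group was favoured. I have no lighting term to fit and no reason to request new feeds on that account.

I will go ahead with a binomial model for prevalence and a negative binomial model for counts, with treatment fixed and feed and cup random. After inspecting each feed, I will report 100 × (1 − nanobody/buffer) for both outcomes, and note whether controls reached 50% prevalence and five oocysts per midgut.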